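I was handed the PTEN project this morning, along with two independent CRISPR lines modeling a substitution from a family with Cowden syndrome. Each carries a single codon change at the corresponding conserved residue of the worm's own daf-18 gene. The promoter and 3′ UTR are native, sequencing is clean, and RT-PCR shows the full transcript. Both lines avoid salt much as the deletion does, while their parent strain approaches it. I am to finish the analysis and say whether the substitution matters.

My first question is whether anything besides the substitution could make these animals look null. That would be a real worry if a human cDNA had replaced the reading frame. Reference PTEN can be properly inserted and transcribed between the daf-18 promoter and UTR without rescuing. In that case I would want the native promoter, GFP::T2A, PTEN and the unc-54 3′ UTR, with the selection cassette left downstream.

These lines contain no human cDNA, though. They have the worm gene, introns included, and differ by one codon from a parent that behaves normally. The parent already shows that this locus supplies enough protein, so I have nothing to rebuild.

I will do the ordinary comparison, running parent, deletion and both edited lines on the same day. For each plate I will subtract the control zone count from the salt zone count and divide by their sum, treating plates as replicates. If both lines stay near the deletion, I will write that the substitution impairs DAF-18, which supports a similar effect in the human protein.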